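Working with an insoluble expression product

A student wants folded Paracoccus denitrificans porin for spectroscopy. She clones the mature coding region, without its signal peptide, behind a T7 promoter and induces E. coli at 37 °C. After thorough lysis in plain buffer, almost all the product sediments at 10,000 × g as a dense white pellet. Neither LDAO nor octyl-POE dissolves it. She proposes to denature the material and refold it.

Her proposal is sound. Detergent insolubility can mislead when a porin has reached the E. coli outer membrane and those membranes have been washed with sarkosyl. The wash itself may make the protein hard to extract, so untreated total membranes should be tried before misfolding is blamed.

Here the construct lacks a signal peptide. The protein cannot be exported to the outer membrane, and it accumulates in cytoplasmic inclusion bodies. It was also insoluble without any exposure to sarkosyl. There is no pretreatment to omit, and the ordinary refolding route applies.

1. Wash the inclusion bodies with buffer containing Triton X-100, then with buffer alone.
2. Dissolve them in 8 M urea and centrifuge away the residue.
3. Dilute small portions rapidly into buffers containing different mild detergents, each above its critical micelle concentration.
4. Scale up the best condition and remove aggregates by gel filtration.

Refolding conditions must be found for each protein, and solubility alone does not establish success. Check the oligomeric state of the purified material and compare the gel mobility of boiled and unheated samples.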